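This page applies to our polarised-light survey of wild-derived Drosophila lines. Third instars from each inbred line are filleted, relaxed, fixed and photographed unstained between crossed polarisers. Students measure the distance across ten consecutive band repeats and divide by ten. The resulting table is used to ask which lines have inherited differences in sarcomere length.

Each value arises from one muscle caught at one point in an animal's growth. Lines reach different sizes within the third instar, and sarcomeres lengthen as larvae grow, so simple line averages may partly rank body size.

1. Photograph the whole of VL3 under uniform pinning and record its span. Stretch increases both fibre and sarcomere length.
2. In a pilot, regress band spacing on span within each line. Support from other labs is uneven, so you need your own slope. Multiplying it by the difference in mean span estimates the bias.
3. Commit to one span range for every line before comparing them. This is the step that controls size. Try 400–500 µm, but move it to the overlap, as it is only a practical choice.
4. Dissect spare animals, because some will fall outside the range, and report those losses.
5. Compare one average per larva and check that spans are balanced, since lines can cluster at opposite ends.
6. Keep Tubby out of reference stocks and note sluggish lines. The marker shortens sarcomeres, whereas low activity can lengthen them.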